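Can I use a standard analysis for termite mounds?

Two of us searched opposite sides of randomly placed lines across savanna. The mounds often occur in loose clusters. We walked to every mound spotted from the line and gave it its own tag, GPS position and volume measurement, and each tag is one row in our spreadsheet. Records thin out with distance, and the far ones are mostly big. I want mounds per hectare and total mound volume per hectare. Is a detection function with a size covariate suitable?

Simply dividing your count by the area searched would underestimate density, and the raw mean volume would overstate the typical mound. Your proposed model addresses both errors.

Fewer, larger records at long range can mislead when observers decide what makes a group, splitting clusters nearby and merging them far away. In that situation, level totals across distance bands would favour a strip transect. However, each of your rows is one tagged, measured mound. The unit is the same at every distance, so regrouping cannot explain your pattern. Go ahead with ordinary distance sampling.

1. Calculate each mound's perpendicular distance from its line. Include only mounds detected from the line, leaving out any discovered while walking over to tag another.

2. Inspect the distance histogram and choose a truncation distance w. Dropping roughly the farthest 5% is a common starting point.

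3. Fit half-normal and hazard-rate functions, with and without log volume as a covariate. Add vegetation type if visibility varied.

4. Compare the models by AIC at the same w, and examine goodness of fit, especially near the line.

5. Obtain each mound's fitted probability p of detection within w.

6. Calculate mound density as Σ(1/p)/(2wL), where L is total line length, and volume density as Σ(v/p)/(2wL), where v is mound volume. With w and L in metres, multiply by 10,000 for values per hectare.

7. Resample entire lines with replacement, refitting each time, to get confidence intervals.

These estimates assume that you found every mound on the line itself. If tall grass could conceal the smallest even there, set a minimum mound size and state it with your results.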